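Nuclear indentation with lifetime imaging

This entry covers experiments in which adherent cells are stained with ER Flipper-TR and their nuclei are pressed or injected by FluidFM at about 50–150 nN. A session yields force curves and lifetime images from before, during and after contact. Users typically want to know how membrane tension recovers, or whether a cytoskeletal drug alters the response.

1. Mount a sharpened cylinder. Its more local load can reveal drug effects that pyramids hide.
2. Image immediately before and after retraction. Removing a pyramid apparently adds stress, raising envelope and ER lifetimes further, whereas cylinders leave them steady or slightly lower.
3. Subtract the earlier reading from the later, per cell and region. Never fit an increase as relaxation, which would lower lifetime.
4. Compare with untouched cells and cells held indented equally long, to exclude drift and creep.
5. Run a pilot, because support comes from only one cell line.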